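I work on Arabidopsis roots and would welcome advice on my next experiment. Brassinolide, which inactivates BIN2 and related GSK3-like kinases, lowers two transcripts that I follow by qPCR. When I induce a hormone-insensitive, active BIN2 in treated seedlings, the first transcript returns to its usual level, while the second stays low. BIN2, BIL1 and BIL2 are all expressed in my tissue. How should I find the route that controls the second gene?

Start with BIN2's relatives. They remain inhibited in your induced seedlings, and recovery of the first transcript says nothing about their targets. Searching outside the family now could bypass the responsible kinase.

1. Establish which family members the hormone inhibits in your roots, including any beyond those three.
2. Without hormone, try bikinin and, separately, lithium chloride. Both have limitations, and bikinin misses some members, but repression by both would point toward the family.
3. Reduce the receptor BRI1 and the BSU1-family phosphatases in turn, then add hormone. Weaker repression places your gene downstream of them.
4. Most importantly, silence each kinase individually, confirm that its relatives are untouched, and measure both transcripts. Look for the first following BIN2 and the second following another member. These kinases overlap considerably, so combine knockdowns if single ones do nothing.
5. Induce an active form of the candidate during hormone treatment to test whether its inhibition explains the repression.

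Turn to another pathway if verified inhibition of the entire family leaves the transcript unchanged, or if restoring every relevant member fails.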